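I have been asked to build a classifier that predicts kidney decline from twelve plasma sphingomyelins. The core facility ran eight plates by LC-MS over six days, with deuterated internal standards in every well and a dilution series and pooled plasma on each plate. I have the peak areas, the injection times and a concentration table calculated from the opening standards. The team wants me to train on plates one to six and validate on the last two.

Most people would start modelling the table, trusting the deuterated standards. But analyte/standard ratios can drift over days, especially for sphingolipids. A 20% steeper calibration slope would inflate my validation concentrations by about 20%, pushing patients across the classifier's threshold.

I will first fit each plate's series as R = a + bC (area ratio R, concentration C, weights 1/C). Each injection gets the curve nearest in time: C = (R − a)/b, or R/b for plasma-based standards with negligible blanks. Training can begin once the pooled plasma shows no trend or steps.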